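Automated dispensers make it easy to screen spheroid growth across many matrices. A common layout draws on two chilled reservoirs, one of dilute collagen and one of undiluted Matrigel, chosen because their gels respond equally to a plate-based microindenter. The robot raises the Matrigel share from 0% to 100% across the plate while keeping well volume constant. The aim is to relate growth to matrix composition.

The usual practice is to indent only the end columns and interpolate, which wrongly treats stiffness as proportional to concentration. Collagen diluted twofold becomes about four to eight times softer. The Matrigel replacing it is also diluted and may hinder connections between fibrils. Expect a plateau to about 25% Matrigel, a trough below both ends around 50–75%, and recovery towards pure Matrigel.

Dispense a cell-free copy of the plate from the same lot, set it at 37 °C, and indent at least three wells per composition. This check matters most, because the trough is thinly documented and may vary with materials. For rough planning, multiply the pure modulus by (1−f)² + f², where f is the Matrigel fraction. This unvalidated estimate gives half stiffness at the centre but misses the early plateau.

Plot growth alongside measured stiffness, and flag softened columns as confounded. To remove collagen dilution, program a constant dose of stronger collagen and let Matrigel replace buffer. Indent that plate too, as its wells may stiffen.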